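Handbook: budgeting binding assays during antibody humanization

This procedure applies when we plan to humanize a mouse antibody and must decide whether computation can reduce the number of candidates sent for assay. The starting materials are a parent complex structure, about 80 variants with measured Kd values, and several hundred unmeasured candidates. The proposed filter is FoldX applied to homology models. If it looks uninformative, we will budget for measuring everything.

1. Try two model builders before setting the budget. FoldX's correlation with affinity is roughly twofold better with Rosetta than Modeller for VRC01 antibody variants binding two related antigens. How far this generalizes is unsettled, but overlooking such a difference here would mean paying for avoidable assays.
2. Select 50 or more measured variants covering weak through tight binding, as fewer can miss a gap. Withhold the remainder.
3. Produce ten models per variant per builder, sharing the template, minimization and RepairPDB step to keep the comparison fair.
4. Correlate averaged scores with RT ln Kd, increasing to twenty models while extra models still help. Inspect multiple antigens individually, since their baselines can distort a combined result.
5. Resample variants to obtain an interval for the builder difference, so outliers don't set the budget. Measure more if it is indecisive.
6. Take the cheaper builder if they are clearly close, and try another score if both disappoint. Otherwise, verify the leading builder and score on the withheld variants, because selection flatters winners.
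7. Filter generously, since even the best VRC01 pairings correlate only moderately. Cut the assay budget once a pairing holds up.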